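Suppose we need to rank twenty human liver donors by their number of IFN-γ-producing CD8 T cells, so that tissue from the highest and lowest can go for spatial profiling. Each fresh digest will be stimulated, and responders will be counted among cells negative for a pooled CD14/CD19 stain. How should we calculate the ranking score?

Record CD14 separately and include CD14-positive single CD8 T cells in the score. In human liver, these genuine T cells produce cytokines strongly. If N responders lack CD14 and P carry it, the total is N + P, whereas a dump reports only N. Because P varies by donor, omitting it can reorder your ranking. Labs find differing amounts of these cells, so check P in your digests, using strict singlet gates and a fluorescence-minus-one boundary. Choose donors for profiling by N + P.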